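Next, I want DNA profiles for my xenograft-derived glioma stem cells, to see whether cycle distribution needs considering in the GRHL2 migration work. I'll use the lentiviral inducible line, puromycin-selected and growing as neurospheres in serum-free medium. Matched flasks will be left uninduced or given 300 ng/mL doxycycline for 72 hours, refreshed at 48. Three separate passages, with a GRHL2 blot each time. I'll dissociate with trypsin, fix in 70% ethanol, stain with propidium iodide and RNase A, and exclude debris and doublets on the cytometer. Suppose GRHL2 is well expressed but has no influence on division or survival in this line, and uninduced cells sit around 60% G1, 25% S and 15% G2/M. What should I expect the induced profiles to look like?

Propidium iodide profiling works best on uniform suspensions of single cells with one baseline DNA content. Neurospheres can depart from this through incomplete dissociation, and glioma lines are often aneuploid. However, trypsinisation and doublet exclusion address clumping, while ethanol fixation and RNase make staining reflect DNA much as in any cultured line. Aneuploidy would shift peak positions equally in both arms, and the uninduced profile is already interpretable.

Sphere size could also matter, because crowded, poorly supplied interiors accumulate G1 cells. With matched seeding and medium changes, and no GRHL2 effect on growth or survival, there is little reason for this to differ between flasks.

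The remaining difference is doxycycline itself, which can inhibit mitochondrial translation and slow proliferation. Glioma stem cells may depend on respiration, and serum-free medium offers less protein binding. Even so, clear cell-cycle effects generally require concentrations in the microgram per millilitre range, often several micrograms. At 300 ng/mL for 72 hours, a subtle metabolic effect is possible, but a redistribution beyond ordinary passage variation is unlikely. Doxycycline-treated parental or empty-vector cells would identify the cause if a reproducible shift did appear.

The induced profiles should therefore essentially overlay the uninduced ones, at about 60% G1, 25% S and 15% G2/M, with no added sub-G1 population. Differences of roughly a few percentage points, without a consistent direction across passages, would be expected. With induction confirmed by blot, that result would mean cycle distribution needs no special allowance in migration experiments under comparable conditions.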